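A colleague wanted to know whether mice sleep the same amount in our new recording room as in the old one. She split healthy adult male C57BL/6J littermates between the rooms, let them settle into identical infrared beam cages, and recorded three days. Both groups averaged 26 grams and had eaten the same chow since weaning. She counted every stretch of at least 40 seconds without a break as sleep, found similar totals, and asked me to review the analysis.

Her scoring is appropriate. Similar totals would worry me if one group were obese, because beam scoring can conceal the extra sleep that EEG detects in such animals, and nearby cutoffs do not recover it. A recent diet switch would also matter, since sleep can then shift without a corresponding shift in movement. Her groups, however, both weigh about 26 grams and have always eaten the same chow. In healthy lean mice like these, the 40-second rule agrees with EEG about 90% of the time.

I would therefore finish the job in the ordinary way.

1. Confirm that all beams were working and that the logs have no missing periods, since a recording gap looks like stillness.
2. Align the records to lights-on in each room, and exclude settling time and cage checks by the same rule for both groups.
3. Find all intervals of 40 seconds or more without a break, and add up their durations. Where an interval crosses a time boundary, divide its duration between the two sides.
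4. Calculate sleep for each mouse over the whole day, the light phase and the dark phase, averaging across the three days. Plot two-hour bins to show timing.
5. Estimate the difference between rooms with a confidence interval, using one value per mouse for each outcome. Three days from one animal do not count as three animals.
6. Describe the outcome as sleep estimated from inactivity, and give the cutoff.

If the interval excludes differences large enough to affect her experiments, she can report that estimated sleep is comparable in these two rooms. If it is wide, she should say that the comparison is imprecise. She is asking about total sleep and makes no claim about sleep stages, so she can write this up without implanting electrodes.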